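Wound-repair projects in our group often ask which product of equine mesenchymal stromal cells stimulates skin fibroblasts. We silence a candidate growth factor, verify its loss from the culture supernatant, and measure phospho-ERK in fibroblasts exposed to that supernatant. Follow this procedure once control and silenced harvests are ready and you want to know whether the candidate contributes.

1. Titrate control supernatant from neat through 1:5, 1:20, 1:50 and 1:100, continuing until phospho-ERK falls. Potent supernatant can mask silencing, because leftover ligand and other factors may sustain a maximal signal.
2. Select a strength slightly below the plateau and well above background, where depletion can register. Stay with neat supernatant if it is already submaximal.
3. Bring both harvests to that strength with serum-free medium in every replicate, so that they remain comparable.
4. State the dilution with any undiluted findings, since contributing at one dose does not establish necessity at another.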